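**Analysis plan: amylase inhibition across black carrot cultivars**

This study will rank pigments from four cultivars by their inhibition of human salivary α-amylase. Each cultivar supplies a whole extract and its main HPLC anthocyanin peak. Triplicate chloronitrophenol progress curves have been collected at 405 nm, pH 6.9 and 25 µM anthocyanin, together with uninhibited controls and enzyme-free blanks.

The customary analysis would rank blank-subtracted slopes. However, both crude and purified black carrot pigments can overstate product formation despite blanking, enough to cancel the roughly 10–25% inhibition expected here. We will therefore treat control-like slopes as unresolved and steeper slopes as warnings.

1. Rates will be remeasured by isothermal titration calorimetry at 37 °C. One injection will bring enzyme to about 5 nM in 1 mM substrate (S0) containing 0, 25 or 100 µM anthocyanin. Enzyme will be adjusted so that inhibited reactions finish.
2. Baseline-corrected power, P(t), will be integrated to give accumulated heat, Q(t), and its final value, Qtot. Totals unlike the control's will be investigated.
3. Velocity, S0 × P(t)/Qtot, will be compared at equal remaining substrate, S0 × (1 − Q(t)/Qtot).
4. Calorimetry will determine the ranking if it alone detects inhibition at 25 µM. Samples negative by both methods will be reported as having no detectable effect.

Since reports from elsewhere are mixed, the analyst must check for masking locally, confirming pigment concentrations and running a cyanidin-3-glucoside standard under matched conditions. We will not infer inhibition constants or mechanisms.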